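**Crowding can hide cell competition**

In mouse embryonic stem cells differentiating in N2B27, wild-type cells eliminate Bmpr1a−/− cells effectively at low seeding density, and less effectively as density rises. Seeding densely to intensify competition can therefore make a loser appear to escape it. Results differ between labs, so check the trend in your own cells.

**Seed sparsely**

1. Start with 40,000 cells of each genotype per well of a 12-well plate. This density works, although the optimum and lower limit aren't established.
2. Seed monocultures at the same total, 80,000 cells per well.
3. Change the N2B27 daily, which is a workable schedule. Don't add proline to force elimination, because an extra 0.5 mM kills cells even in wild-type monocultures.
4. Count each genotype on days three and four, since competition only appears from day three.
5. Calculate the losers' fold expansion as final divided by seeded loser number. Lower expansion in coculture than in monoculture indicates elimination.

**Why dense wells may protect losers**

The stress-response factor ATF4 protects losers, and proline represses it. Omitting proline raises loser ATF4 and prevents elimination of both Bmpr1a−/− and Drp1−/− cells. Omitting any one of ten other amino acids does not prevent elimination.

Dense cultures may therefore protect losers by using up proline, but that link isn't established. Crowded cells might instead release signals that support losers or delay the differentiation that competition requires. Seeding lower helps either way.

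**Check density in your cells**

Seed 1:1 cocultures in triplicate at 40,000, 80,000, 160,000 and 320,000 total cells per well, with density-matched monocultures and identical feeding. At each density, divide loser expansion in coculture by that in monoculture. This shows whether crowding weakens elimination, but not why.

If the ratio rises with density, use a lower density at which monocultures stay healthy. If it stays low or falls, keep a density that works. If it is near one throughout, check differentiation, medium and a known loser before concluding that your mutant escapes.

**When to seed densely**

The density effect is known for Bmpr1a−/− cells mixed 1:1 with wild-type cells. It isn't established for other losers, other mixing ratios, supercompetition or embryos.

Seed densely if you study mechanical competition, where compaction eliminates losers, or behaviour at confluence. A dense assay that already shows reproducible elimination against healthy, density-matched monocultures is enough to detect competition in that pair, though it may understate its strength. Otherwise, start at 80,000 total cells per well and let the density check decide whether to change it.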